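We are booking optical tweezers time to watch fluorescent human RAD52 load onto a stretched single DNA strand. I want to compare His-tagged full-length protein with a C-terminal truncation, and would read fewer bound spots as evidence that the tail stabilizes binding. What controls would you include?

The truncation catches my eye, because it may change which rings you are watching. With untagged bacterial RAD52, such deletions can enrich closed rings, which can bind single-stranded DNA around tenfold less tightly than open ones yet look identical on SDS-PAGE. That is reason to check your tagged proteins, especially as labs' results differ and His-tagged preparations can show only closed rings.

Profile both by high-resolution cation exchange and identify each peak by electron microscopy. Take matching pools to the tweezers, open if available, and interpret spot counts only between those.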